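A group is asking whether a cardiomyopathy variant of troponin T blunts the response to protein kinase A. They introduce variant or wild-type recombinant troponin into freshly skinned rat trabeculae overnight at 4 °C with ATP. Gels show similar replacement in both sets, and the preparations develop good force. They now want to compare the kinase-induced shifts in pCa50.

Troponin I that enters fresh muscle unphosphorylated may not stay that way. Retained kinases probably act on it overnight, even in the cold without added cAMP, and the total can reach roughly 0.9 mol Pi/mol.

**Why is equal replacement insufficient for this comparison?**

Replacement does not reveal phosphorylation. One phosphate can already reduce calcium sensitivity, so a small shift could reflect either the variant or a response partly completed overnight.

**How should both sets be prepared?**

Dephosphorylate after exchange, just before recording. Rinse mounted trabeculae three times in rigor buffer to remove ATP, and three times with EGTA omitted and 1 mM MnCl₂ added. Apply lambda phosphatase at 3,000 units/mL for one hour at room temperature. Wash in relaxing solution three times for ten minutes, then measure each trabecula before and after kinase.

**What would make a difference believable?**

The supporting evidence is sparse, so Phos-tag blots should confirm baselines below 0.1 mol Pi/mol in both sets. Myosin-binding protein C also loses phosphate and may contribute to either response.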